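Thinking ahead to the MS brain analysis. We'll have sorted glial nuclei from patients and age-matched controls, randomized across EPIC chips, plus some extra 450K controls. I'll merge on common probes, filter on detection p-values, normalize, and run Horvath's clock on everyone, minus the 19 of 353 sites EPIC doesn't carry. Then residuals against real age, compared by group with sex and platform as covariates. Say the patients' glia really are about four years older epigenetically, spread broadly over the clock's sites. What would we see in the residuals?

Let's follow the four years through. They begin as small methylation shifts across many clock sites, pass through the arrays and normalization, and enter a weighted sum that is linear in age for adults.

At the merge, we leave 19 sites behind. Their baseline contribution disappears from everyone, which can shift estimated ages by years, but the regression absorbs that common offset. We also lose their share of the disease signal. They make up about 5% of the sites, so a broadly spread effect loses roughly 0.2 years, depending on their weights. To halve the gap, they would have to carry half the signal, contrary to our premise.

Next, could platform adjustment take the signal away, given that the 450K samples are all controls? It would be a problem if all patients were on one platform and all controls on the other. Here we have both groups randomized across EPIC, which anchors the comparison, while the platform term absorbs the 450K offset.

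We should therefore see patient residuals averaging close to four years above controls after adjustment, perhaps slightly less, with overlap between individuals. Because pooled residuals average zero, patients will sit above zero and controls below, roughly +2 and −2 for equal groups. The gap between them is the result to report.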